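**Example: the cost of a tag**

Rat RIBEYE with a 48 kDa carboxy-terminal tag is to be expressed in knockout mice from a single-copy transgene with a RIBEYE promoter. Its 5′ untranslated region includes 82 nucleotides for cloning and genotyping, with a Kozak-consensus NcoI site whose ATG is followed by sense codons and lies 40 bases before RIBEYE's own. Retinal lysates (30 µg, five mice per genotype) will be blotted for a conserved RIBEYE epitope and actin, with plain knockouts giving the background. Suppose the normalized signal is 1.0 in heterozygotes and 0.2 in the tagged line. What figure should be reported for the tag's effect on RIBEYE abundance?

It is tempting to compare one transgene copy with one natural allele and charge the 80% shortfall to the tag. That requires the two to produce protein at the same rate apart from the tag, so look first at the leader.

Scanning ribosomes usually start at the first AUG in a good context. Here that is the Kozak-consensus ATG in the NcoI site. It lies 40 bases upstream, and 40 is not divisible by three, so it is out of frame with RIBEYE. With no intervening stop codon, ribosomes starting there run past RIBEYE's own start in the wrong frame and are poorly placed to reinitiate. RIBEYE will be made mainly by the minority that skip the first AUG. This could readily lower output severalfold, enough to explain the entire shortfall even with a harmless tag.

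The tag might still contribute, as might the integration site, but neither actin normalization nor knockout background subtraction separates these causes. Normal mRNA levels would not settle it either, because the upstream start acts on translation. Isolating the tag requires tagged and untagged rat constructs at the same locus with identical leaders, preferably with the extra ATG removed.

Report that the tagged line contains about 20% of the heterozygous RIBEYE signal. No figure for the effect of the tag itself can be obtained from this comparison.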